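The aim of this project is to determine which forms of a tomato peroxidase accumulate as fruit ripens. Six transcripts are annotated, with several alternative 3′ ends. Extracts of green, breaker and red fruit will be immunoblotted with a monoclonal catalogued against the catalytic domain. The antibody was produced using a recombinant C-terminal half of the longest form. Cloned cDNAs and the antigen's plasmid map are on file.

The customary reading would count this antibody as detecting every form with the catalytic domain. However, its immunogen also included a variable tail, so an abundant isoform could be invisible and wrongly scored as absent.

Band assignment will therefore begin with sequence. We will match clone names to the current annotation, translate all six transcripts and report identical proteins as one group. Each group will be aligned with the full antigen insert, which will be divided into blocks according to the groups sharing them. Groups with every block are predicted to react. Those with only some remain unresolved.

Tagged representatives will be expressed separately in protoplasts, beside an empty-vector control. A two-color blot will combine the mouse monoclonal with rabbit anti-tag. Overlapping signals will count as recognition, and tag alone as nonrecognition. The block common to all recognized forms and absent from all others will be the provisional epitope. If everything reacts, we can place it only within the shared sequence.

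Unrecognized forms will be reported as not measured. Because modifications in fruit may alter binding, assignments will be checked with a second antibody to a common region.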